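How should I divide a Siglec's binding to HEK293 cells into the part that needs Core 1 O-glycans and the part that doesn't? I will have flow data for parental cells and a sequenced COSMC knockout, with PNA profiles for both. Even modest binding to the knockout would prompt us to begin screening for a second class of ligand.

Fix the baseline before committing to that screen. COSMC2, a homolog long regarded as a pseudogene, keeps COSMC-null HEK293 faintly PNA-positive. The likely source of that staining is remaining Core 1, so your "second ligand" could be the first one in smaller supply. PNA intensity cannot provide a correction factor, because it doesn't measure the amount left.

Make a verified C1GALT1 knockout, which lacks the synthase itself. Subtract detection-reagent background from each Siglec signal, then divide knockout by parental to estimate the independent fraction. Start the screen only if specific binding survives in those cells.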